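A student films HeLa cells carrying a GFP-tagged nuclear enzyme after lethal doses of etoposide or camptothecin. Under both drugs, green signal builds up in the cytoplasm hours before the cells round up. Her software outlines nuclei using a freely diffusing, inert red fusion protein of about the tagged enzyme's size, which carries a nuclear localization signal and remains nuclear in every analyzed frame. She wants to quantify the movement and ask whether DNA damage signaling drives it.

Begin with how the signal arises. Let N and C be the integrated nuclear and cytoplasmic intensities after background subtraction. Without detector saturation, each is roughly proportional to the amount of enzyme in that compartment. If a is the rate constant for leaving the nucleus and b is that for entering, then, neglecting synthesis and degradation,

dC/dt = aN − bC.

At steady state, aN = bC, so the cytoplasmic fraction is

F = C/(C+N) = a/(a+b).

A rise in F therefore means that exit has become easier relative to entry. In dying cells, this can happen because the nuclear barrier or transport system fails for many proteins at once. When only the target is visible, that failure looks like regulation, and a comparable nuclear protein must be imaged under each treatment to separate them.

Here the red protein is soluble, similar in size and present in the same nuclei. A general failure would release it too, yet it stays nuclear under both drugs throughout the analysis. The change in a or b is thus selective for the enzyme relative to that marker, and the ordinary analysis can proceed with the existing movies.

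1. Outline each nucleus and cell, and subtract background from the green channel.

2. Sum the nuclear signal to obtain N and the remaining cellular signal to obtain C.

3. Calculate F for each cell and time. Expression level and uniform bleaching multiply both intensities equally, so they cancel.

4. Average within each independent culture, and compare each drug's change with the variation among untreated cultures.

5. Confirm by fractionation that the endogenous enzyme also moves.

Both drugs damage DNA, which makes damage signaling a reasonable working explanation. She can now test it in the usual way, by inhibiting or depleting ATM and ATR and asking whether the rise in F shrinks.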